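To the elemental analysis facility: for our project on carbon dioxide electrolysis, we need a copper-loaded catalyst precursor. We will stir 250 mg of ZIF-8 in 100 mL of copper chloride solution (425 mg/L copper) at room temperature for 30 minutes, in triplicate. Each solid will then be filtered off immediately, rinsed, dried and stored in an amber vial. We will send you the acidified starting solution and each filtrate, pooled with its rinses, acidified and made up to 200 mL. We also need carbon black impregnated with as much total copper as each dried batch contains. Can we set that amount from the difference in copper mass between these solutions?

Measuring uptake by difference comes from adsorption work in which whatever leaves the solution stays on the recovered solid, and enough leaves to be measured accurately. I have 42.5 mg of copper going in against 250 mg of ZIF-8. Even uptake of 10 mg would stand well clear of an analytical error of a percent or two on each solution. Pooling the rinses accounts for loosely held copper, and comparing masses handles the change from 100 to 200 mL.

ZIF-8 is not an inert adsorbent, though. Copper chloride solution is mildly acidic, copper can displace zinc, and released methylimidazole can raise the pH and precipitate copper phases. That would undermine a claim about adsorption capacity, or a weight percentage calculated from the original 250 mg. But I need total copper per batch, and exchanged, adsorbed and precipitated copper all count if they stay with the solid. Dissolved copper complexes pass into the filtrate and are measured there.

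Could fine particles passing through the filter distort the balance? They are absent from the dried batch, and acidification dissolves them, so they are correctly counted as copper not retained. Acid is added after separation, so it cannot strip the product. Copper will not evaporate during drying, and later changes in its chemical form leave the total alone. Sorption on glassware should be trivial against milligram quantities, as should filter residue with ordinary quantitative recovery. Released zinc at these levels is no obstacle to routine copper analysis.

Yes, I would set each carbon black loading from the difference: starting concentration times 0.100 L, minus pooled filtrate concentration times 0.200 L. I am confident this gives each batch's total copper closely enough for the match.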